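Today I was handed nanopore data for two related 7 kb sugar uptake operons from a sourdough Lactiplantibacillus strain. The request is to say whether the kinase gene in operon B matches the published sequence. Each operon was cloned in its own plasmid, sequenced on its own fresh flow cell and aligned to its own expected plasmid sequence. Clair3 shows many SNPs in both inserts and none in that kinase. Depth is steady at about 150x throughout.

I start by asking whether reads from operon A could have entered the operon B alignment. They could not, because the operons were separated by cloning, sequenced apart and mapped to separate references.

I ask because two long, similar sequences with many variants can cause trouble in whole-genome data. The aligner may put reads on the wrong copy, leaving a real SNP with too little support to be called while coverage looks healthy. Had this been genomic DNA, I would want the copies resolved before trusting an absence of calls.

Here the bench work has already resolved them. The B dataset contains one operon, and its reference offers one place for the insert reads to go. Closely spaced SNPs alone are something Clair3 normally handles well, so assembly or another caller would be unnecessary work.

I will read the output in the normal way. The kinase is fully covered and has no variants, so my reply will say that the gene in the operon B clone matches the published sequence.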